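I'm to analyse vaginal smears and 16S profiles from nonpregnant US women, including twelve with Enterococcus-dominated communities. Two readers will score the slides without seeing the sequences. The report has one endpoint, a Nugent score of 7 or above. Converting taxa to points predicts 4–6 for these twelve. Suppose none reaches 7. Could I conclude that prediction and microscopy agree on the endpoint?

Reader bias isn't a worry, because scoring is blinded. I am, though, applying a scale's rules to organisms it wasn't designed around, where calculated and observed values can diverge. Enterococcus- and Staphylococcus-dominated communities most often score 0–3 rather than the calculated 4–6, for unknown reasons. Distinguishing those categories would take paired observations for each subtype.

That shift may well occur in my twelve. To affect my answer, however, it would have to cross the reporting threshold, and both categories lie below 7. A slide scoring 2 and one scoring 5 get the same entry.

So yes, I'd report that both methods classify all twelve as below the Nugent threshold for bacterial vaginosis, and run the analysis as planned.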